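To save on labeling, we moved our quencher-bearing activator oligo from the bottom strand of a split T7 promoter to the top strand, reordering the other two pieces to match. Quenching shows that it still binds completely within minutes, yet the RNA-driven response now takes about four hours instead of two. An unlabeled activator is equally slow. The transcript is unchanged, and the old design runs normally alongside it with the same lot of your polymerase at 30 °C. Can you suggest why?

The likeliest cause is that moving the activator also moved the nick from the template (bottom) strand to the nontemplate (top) strand. At the usual −12 junction, a template strand nick behaves much like an intact promoter, whereas a nontemplate nick slows transcription enough to roughly double the response time at 30 °C, as you see. The polymerase may bind it more weakly, but the mechanism is uncertain, and other junction positions may behave differently. Quenching only shows that the activator has bound, and your controls already clear the label and enzyme.

For speed, return to the old design, with a continuous top strand and the activator completing the bottom strand.

The next possibility is that the redesign changed the duplex around the promoter. Check for an accidental gap or overlap at the junction, or fewer base pairs upstream of −17. Also check whether the transcribed region is now single stranded, which can reduce output or trap RNA on the template. Restoring the missing pairing would fix these. Less likely, one of the two new oligos is impure or at the wrong concentration, leaving fewer complete templates. A native gel and an absorbance check should reveal that.

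The quickest test is to anneal your new bottom strand to a continuous top strand, and run it beside both split designs at equal concentration. Compare early RNA production directly if you can, since a downstream threshold can exaggerate rate differences. If the intact version is about as fast as the old design, the problem lies in the nick or the top-strand pieces. If it is also slow, suspect the bottom strand and reorder it PAGE purified.

If the activator must stay on top, try two or three junction positions using cheap unlabeled activators. I'd include one where the activator covers the whole recognition region and the break falls between about −4 and −1, where nontemplate interruptions are well tolerated. Run each without activator to check for leak before ordering a labeled version.

To use the strands you already have, try doubling the template and activator together, adjusting any inhibitor to match. This may recover some time, though the promoter itself stays weaker, so check the circuit's timing and background.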